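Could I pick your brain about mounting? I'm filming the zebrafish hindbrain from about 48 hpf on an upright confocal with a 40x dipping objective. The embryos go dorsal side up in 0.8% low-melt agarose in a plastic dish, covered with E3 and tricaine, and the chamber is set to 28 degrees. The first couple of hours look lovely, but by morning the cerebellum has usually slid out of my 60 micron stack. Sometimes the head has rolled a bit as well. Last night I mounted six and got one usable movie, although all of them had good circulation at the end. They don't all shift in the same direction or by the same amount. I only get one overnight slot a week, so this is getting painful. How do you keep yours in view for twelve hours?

My best bet is that the embryos are growing and working loose in soft agarose. The head is still lifting and straightening at 48 hpf, and stage drift would move all six similarly.

For your next slot, I'd change these things:

- Use 1.2 to 1.5% low-melt agarose, cooled to about 35 degrees. Carry over as little E3 as possible, since it dilutes the gel.
- Seat the embryos in narrow troughs in an agarose bed to limit rolling, and cover the heads thinly. Once set, free the tails beyond the yolk extension so growth doesn't push the heads forward.
- Scratch the dry dish and pour the bed wall to wall, because small drops slip on plastic.
- Put fresh, buffered tricaine at 0.016 to 0.02% in both agarose and E3 to prevent twitching.
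- Equilibrate on the stage for 45 minutes, then take 100 to 120 microns with extra room dorsally. Use coarser steps or longer intervals to keep the light dose similar, and recenter before leaving.

Check last night's movies too. Gradual pitching suggests growth, sudden jumps suggest twitching, and debris moving with the embryo means the gel slipped.

Try both agarose concentrations overnight in the incubator first, with photographs before and after, so testing doesn't cost a slot. If movement persists, ask your facility about automatic recentering on the fluorescence.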